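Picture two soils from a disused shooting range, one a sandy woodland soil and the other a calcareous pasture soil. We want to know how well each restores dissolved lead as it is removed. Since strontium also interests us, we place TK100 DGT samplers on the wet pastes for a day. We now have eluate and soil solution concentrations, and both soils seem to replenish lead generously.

Before believing that, ask what the sampler put into the soil. TK100 contains an acidic extractant that releases protons when it captures cations. Acid frees sorbed lead, so the device may create the supply it reports. That explanation is likely, though it needs checking by comparing pH at the sampler face with the bulk paste.

What you should do is deploy Chelex under identical conditions. For each resin, the bound mass M is eluate concentration times the combined layer and eluate volume, divided by that resin's recovery. Multiply M by diffusion layer thickness, then divide by the product of diffusion coefficient, window area and time. Divide this concentration by the soil solution concentration, and you have R.

Expect TK100 to run roughly threefold high, and perhaps tenfold in poorly buffered sand. Even carbonate is no guarantee. An R above one, barring measurement error, signals mobilization, but a lower value does not exclude it. Where the resins disagree, trust Chelex, for which about 0.2 means limited resupply. Take your strontium from TK100.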